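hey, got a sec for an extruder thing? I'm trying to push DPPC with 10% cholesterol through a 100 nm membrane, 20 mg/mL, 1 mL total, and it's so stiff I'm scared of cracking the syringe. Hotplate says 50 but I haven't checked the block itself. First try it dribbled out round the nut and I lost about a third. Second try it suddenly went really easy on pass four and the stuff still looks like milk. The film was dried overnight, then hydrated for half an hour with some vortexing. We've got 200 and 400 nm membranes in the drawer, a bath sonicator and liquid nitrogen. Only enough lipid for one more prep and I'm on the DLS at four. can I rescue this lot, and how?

Yes, very likely. The block was probably too cold (DPPC stiffens below about 41 °C), and the pressure caused the leak, then tore the membrane on pass four.

Rebuild with fresh supports and a 400 nm membrane, and leak-test with buffer. Get the block itself to 55 to 60 °C, allowing the loaded syringes ten minutes to warm. Meanwhile, dilute to 5 to 10 mg/mL and do five freeze-thaws between liquid nitrogen and 60 °C water in a cryovial.

Do 11 passes at 400 nm, then 21 through a new 100 nm membrane. It should turn translucent. If it resists, stop, reheat and go through 200 nm first, or bath sonicate warm for ten minutes. Allow about 90 minutes, skip the freeze-thaws if time's tight, and keep your spare lipid dry.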